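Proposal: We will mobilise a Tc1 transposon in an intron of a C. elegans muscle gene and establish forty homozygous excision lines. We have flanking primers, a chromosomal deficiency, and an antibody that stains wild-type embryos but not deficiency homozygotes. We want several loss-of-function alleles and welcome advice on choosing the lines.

Review: Antibody specificity is the customary worry, but the blank deficiency embryos answer it. My concern is that choosing invites a quick filter modelled on the typical success. Such filters discard true cases that lack the expected feature. Chemists who accept a drug-binding site only when excess drug blocks its labelling can lose real sites this way, possibly because the label binds more tightly.

Here the tempting filter is a shortened PCR product, which could undercount your alleles. In flies, a Minos excision can lack detectable protein despite complete excision and intact exons. For worms this is only a suspicion, so test it. Stain all forty lines beside wild-type and deficiency controls, whatever their band sizes. Test reproducibly dim lines for failure to complement the deficiency, then sequence the whole locus, introns included, against the parental strain. Accept a normal-band line as a control only if its protein and phenotype are normal.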